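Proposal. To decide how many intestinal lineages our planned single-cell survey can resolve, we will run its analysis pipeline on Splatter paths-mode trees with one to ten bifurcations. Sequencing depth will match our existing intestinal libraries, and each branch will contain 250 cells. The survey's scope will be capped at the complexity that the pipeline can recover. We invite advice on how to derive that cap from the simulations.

Review. Unrealistically deep sequencing is the usual complaint about such planning exercises, but you have matched depth to real libraries.

My concern is that a performance limit will be read from synthetic cases whose own validity may decline along the scale. An apparent ceiling can then mark where the generator stops delivering what was ordered.

In your design, nothing obliges a new Splatter branch to diverge from those already drawn. If the pipeline links segments that land together, it will be marked wrong. The cap would come out too low, and you might abandon lineages that you could have resolved.

These short-circuits accumulate with bifurcations, and their cost depends heavily on the method, so please measure them before setting any cap. One plausible, unvalidated index is the proportion of nearest-neighbour edges connecting branches that share no branchpoint. Calculate it in normalized expression space and in your embedding. Judge the pipeline only at levels where it stays low. Then repeat the exercise with PROSSTT, applying the same check and keeping 250 cells per branch. If Splatter runs out of well-separated trees before the pipeline fails, report that it has revealed no limit.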